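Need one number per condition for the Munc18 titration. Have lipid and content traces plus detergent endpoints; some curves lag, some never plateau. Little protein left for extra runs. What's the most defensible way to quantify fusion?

Use content mixing at one fixed time, as a percentage of the detergent maximum. It needs no plateau, curve fit or extra protein.

- Choose a time that all runs cover, ideally after the lags but before the fastest condition levels off.
- Subtract each trace's starting value, divide by its baseline-subtracted detergent signal, and average a short window around that time.
- Show zero Munc18 as its own point, and put lipid mixing, treated identically, alongside as support.
- Check that an earlier and a later time give the same trend. If the curves cross, use area under the curve and report lags separately.

If an external competitor or quencher suppresses your detergent content signal, normalise to a same-prep reference condition instead.

Call it content-mixing signal rather than percent fused, and state which liposomes carried which probes, since swapping them can change the amplitude.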